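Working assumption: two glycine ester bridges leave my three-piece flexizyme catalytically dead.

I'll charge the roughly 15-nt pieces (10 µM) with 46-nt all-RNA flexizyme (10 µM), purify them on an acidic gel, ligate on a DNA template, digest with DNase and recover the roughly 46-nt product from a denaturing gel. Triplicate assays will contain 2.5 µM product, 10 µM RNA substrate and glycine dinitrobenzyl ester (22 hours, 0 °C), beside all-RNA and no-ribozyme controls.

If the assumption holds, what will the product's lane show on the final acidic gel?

Let's start with what could put glycine on the substrate if our product is dead. Uncatalysed acylation by the dinitrobenzyl ester is very slight at 0 °C, and the no-ribozyme lane measures it. The more interesting candidate is the all-RNA flexizyme used for charging, because it would survive DNase and run with our 46-nt product on the second gel.

So we depend on the first gel, where we separate 15 nt from 46 nt, starting at equal concentrations. That is a wide gap, and we cut the faster band, well ahead of the flexizyme and its trailing smear. As rough estimates, let's allow 0.1% carryover with each of two charged pieces, and a 10% ligation yield, which enriches the contaminant tenfold. We then have about 2% contamination, or 50 nM in the assay, against 2,500 nM in the positive control.

Could 22 hours let that trace catch up? With 10 µM substrate, each turnover of 50 nM enzyme charges 0.5%. Flexizyme is slow, taking hours per round on ice, which is why we normally use it stoichiometrically. A few turnovers give roughly 1 to 2%, while the control needs only one or two to reach 25 to 50%. To mimic that, we would need dozens of turnovers or percent-level carryover from a poor gel cut, and neither is likely.

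We might also ask whether the bridges hydrolyse and release pieces that reassemble into an active enzyme. But the bridged ester lacks the free, protonated amine that makes ordinary glycyl-RNA so labile, so most should survive a day on ice, and any fragments would still have to fold together productively.

If the assumption holds, we should see the unshifted substrate band with essentially no slower glycyl-RNA band, at most a faint trace, much like the no-ribozyme lane. The all-RNA lane should show a clear shifted band. A substantial shift in the product lane would count against our assumption.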